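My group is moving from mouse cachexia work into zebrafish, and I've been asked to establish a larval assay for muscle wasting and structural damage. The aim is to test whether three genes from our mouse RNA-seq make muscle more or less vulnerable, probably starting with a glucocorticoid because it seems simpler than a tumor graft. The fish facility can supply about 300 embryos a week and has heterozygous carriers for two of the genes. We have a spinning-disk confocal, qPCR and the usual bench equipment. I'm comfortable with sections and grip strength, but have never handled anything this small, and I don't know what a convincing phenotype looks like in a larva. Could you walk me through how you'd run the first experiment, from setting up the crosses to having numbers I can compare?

I'd first establish a dexamethasone response in wild types, then add genotypes. Set up six pairs with dividers overnight, release them in the morning, and raise embryos at 28.5 °C in E3, about 50 per dish. From 4 to 6 days post fertilization (dpf), treat with 0, 10, 50 or 120 µM dexamethasone, all in 0.1% DMSO, refreshed daily. Use six wells of ten larvae per dose, moving them with a wide-bore pipette. Check that your license covers this and the heating below, since regulation often starts at 5 dpf.

Treated larvae can look intact, probably because they swim too little to tear weakened fibers. So finish by holding half the wells at 39 °C for an hour, awake, to make them swim. Treat this as a starting point, aiming for mild damage with drug and almost none with vehicle. Shorten it if larvae die or controls tear.

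Then anesthetize in tricaine and promptly photograph each larva on its side between crossed polarizers. Ordered muscle glows, but brightness depends on angle, so rotate to the maximum and keep exposure fixed. Fix for at least 18 hours in 4% PFA at 4 °C, permeabilize in 2% Triton for two hours, stain with phalloidin, and image the same somites above the vent. On separate unheated pools, check fkbp5 by qPCR for drug response, and fbxo32 and trim63a for atrophy signaling.

Measure mean birefringence, myotome area, fiber width and body length in unheated larvae. Convincing wasting means thinner fibers and less muscle for the body length, and it may be modest. Damage means dark patches with detached or broken fibers, so count curled stumps per larva in every group. Choose the highest dose without edema or marked stunting. If fkbp5 rises but muscle is unchanged even after heating, try longer exposure or fasting older larvae, with approval.

Next, incross carriers for one gene per week. Splitting 300 embryos between vehicle and drug, each with and without heat, gives about 19 homozygotes and 19 wild-type siblings per group. Remove heads for genotyping before fixation, keep trunks in numbered wells, and score blind. Repeat with three independent clutches and test the genotype by treatment interaction, accounting for clutch and well. That interaction is your measure of vulnerability, with heated groups reported as detachment under heat challenge. Check that genotypes swim similarly when heated, since sluggish mutants could look protected.

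For the third gene, use F0 CRISPR knockouts with three guides and injected controls. Check all three genes for duplicate zebrafish copies, which can mask a phenotype.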